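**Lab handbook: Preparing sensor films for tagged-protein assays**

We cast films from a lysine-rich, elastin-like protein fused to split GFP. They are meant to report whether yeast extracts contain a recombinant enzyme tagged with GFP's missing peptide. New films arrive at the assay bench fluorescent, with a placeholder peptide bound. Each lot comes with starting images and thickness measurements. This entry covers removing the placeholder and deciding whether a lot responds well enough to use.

A hasty test could report that an extract lacks the enzyme when the film simply cannot bind it. After low-salt stripping, negative residues around the open pocket may attach to the positive film and block it.

1. **Compare local surface charges.** GFP's modest net charge conceals the negative patch.
2. **Strip in 100 mM glycine-HCl, pH 2.0, with 1.25 M NaCl.** Acid releases the placeholder, and salt screens attraction.
3. **Wash three times in 100 mM sodium phosphate, pH 8.0, with the same NaCl concentration.** Sticking probably begins on neutralization, so protection must continue through refolding.
4. **Incubate matched pieces overnight with and without 120 µM peptide.** Darkness alone does not show readiness.
5. **Repeat across 0.5–1.5 M NaCl in 0.25 M steps, and adopt the best with-to-without fluorescence ratio.** Ultrabithorax fibers need 1.0–1.25 M, remaining unresponsive at 0.5 M and too bright at 1.5 M. That guidance rests on one scaffold and an inferred mechanism, so our films may differ.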